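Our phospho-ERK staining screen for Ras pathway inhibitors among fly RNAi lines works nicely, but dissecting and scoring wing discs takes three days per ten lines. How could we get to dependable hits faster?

I'd put an adult phenotype screen first and save phospho-ERK staining for the hits. Cross the RNAi lines to one tester stock carrying a driver and a sensitised Ras background, then score anaesthetised flies under the dissecting scope. Crosses take about 10 to 12 days at 25 °C, but you can run a hundred in parallel and score each in minutes.

Wing veins are the closest match to your current assay. Use MS1096-GAL4 or nub-GAL4, alone or with a mild activating allele such as rolled Sevenmaker. Knocking down a pathway inhibitor should add vein material, while knocking down a positive component should remove it. Score about 20 flies of one sex, blind, on a scale of zero to three. If wing knockdown is lethal or crumples the blade, use an eye driver with the sev-RasV12 rough eye instead, though activated Ras can miss regulators acting upstream, including GAPs.

Pilot this on 10 to 20 lines you've already stained, with sprouty or argos RNAi as positive controls and a neutral hairpin from the same library. That tells you how many real hits you would lose. Cross each line to the driver alone as well, to catch general growth defects. Take particular care with VDRC KK lines, since some carry an insertion at 40D that gives wing phenotypes by itself.

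For dependable hits, require a repeat cross and a second, nonoverlapping hairpin or a mutant allele, then stain. Using hh-GAL4 or ap-GAL4 with UAS-GFP gives each disc its own control compartment, so five to ten discs usually reveal a clear effect.

If phospho-ERK must remain the primary readout, fix and stain inverted larval heads in bulk in mesh baskets, and pull the discs off only at mounting. Stagger batches so you dissect during incubations, and score on a widefield microscope, keeping the confocal for the hits.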